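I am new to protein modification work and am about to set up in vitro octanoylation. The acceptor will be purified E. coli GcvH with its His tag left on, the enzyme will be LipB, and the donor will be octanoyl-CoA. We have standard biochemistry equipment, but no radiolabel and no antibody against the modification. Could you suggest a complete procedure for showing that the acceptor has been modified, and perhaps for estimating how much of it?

You can see this modification on a stained 12% SDS-PAGE gel, with no label or antibody. People tend to pass over that option because one octanoyl group adds only 126 Da to about 16 kDa. In fact, the modified form of your protein migrates noticeably farther than the unmodified form.

1. Prepare 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl, with LipB at 5 µM. Make a second tube that lacks only the enzyme.

2. Keep both at 30 °C for two hours. Stop them by bringing SDS loading buffer to 1×, and freeze them at −20 °C if the gel must wait.

3. Load apo-GcvH, the complete reaction and the enzyme-free tube side by side on a 12% gel, using the same amount of GcvH per lane. Run and stain it as usual.

4. Locate the starting protein in the two control lanes, and then inspect the reaction lane just below that position. This is the step most easily misread, because you will expect added mass to move a band upward. Here the product moves downward. It is still full length, as mass spectrometry shows the expected gain of a single octanoyl group.

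5. Treat the picture as qualitative unless you calibrate it. For an approximate fraction modified, divide the intensity of the lower GcvH band by the summed intensities of the upper and lower bands. Compare that value with known mixtures of apo and octanoylated protein run in the same way.

For your first experiment, the three lanes are sufficient. If GcvH stays entirely at the apo position, check the enzyme and donor and repeat the reaction. If a faster GcvH band appears only in the tube with LipB, conclude that you have made octanoyl-GcvH.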